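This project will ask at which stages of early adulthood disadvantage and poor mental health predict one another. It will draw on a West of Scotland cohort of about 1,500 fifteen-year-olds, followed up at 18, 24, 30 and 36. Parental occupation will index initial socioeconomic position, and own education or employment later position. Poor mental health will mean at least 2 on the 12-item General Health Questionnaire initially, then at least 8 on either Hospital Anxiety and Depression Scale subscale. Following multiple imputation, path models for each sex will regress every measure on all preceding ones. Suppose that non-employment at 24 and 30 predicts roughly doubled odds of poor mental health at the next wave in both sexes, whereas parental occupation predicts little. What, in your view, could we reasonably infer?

Dichotomising symptoms loses information, but the same threshold applies to employed and non-employed people within each wave. The usual cost is precision, and it is unlikely to manufacture doubled odds across two intervals in both sexes. The change of questionnaire complicates comparisons with adolescence, but both later outcomes use the same scale.

What cancels less fully is prior health. Non-employed people may have worse symptoms within the same category, or more physical illness. Adjustment for earlier waves removes some of this difference, and the remainder would need strong links to both non-employment and later symptoms to explain the whole association. Some inflation is likelier, and refitting with continuous scores would help gauge it.

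The reasonable inference is that non-employment at 24 and 30 marks an increased risk of poor mental health six years later in both sexes, beyond measured background and earlier symptoms. This is consistent with adult disadvantage contributing to distress, without proving causation. Parental occupation adds little direct prediction, although it could still act through education and employment, which the models hold constant. Whether poor mental health also predicts later disadvantage must be read from the reverse paths.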